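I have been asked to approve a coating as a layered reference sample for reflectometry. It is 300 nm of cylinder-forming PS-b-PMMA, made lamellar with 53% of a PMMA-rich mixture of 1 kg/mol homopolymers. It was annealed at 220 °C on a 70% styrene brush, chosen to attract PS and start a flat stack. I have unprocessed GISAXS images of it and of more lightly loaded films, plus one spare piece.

Orientation in a heavily blended film reflects where the homopolymers can go, as well as which block the brush prefers. I would expect neat lamellae to lie flat here, since they need 55–60% styrene to stand. But half my coating is very short chains, whose ends probably draw them to the wall. A flat stack would deny that wall to a great deal of PMMA homopolymer, while upright layers accommodate both species.

My prediction is therefore mostly vertical lamellae, possibly through all 300 nm, which would spoil the reference. It is the cylinder blends that should lie flat, because they exclude less PMMA and gain PS contact with the brush.

I will locate the primary peak q* by working up from the lightest loading. In-plane peaks at integer multiples, without a ring, will indicate standing layers. Flat layers could be masked by the beamstop, so I will also section the spare piece.

The mechanism is unconfirmed and the evidence covers just one system. If we try another brush, I must test it with this exact blend.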